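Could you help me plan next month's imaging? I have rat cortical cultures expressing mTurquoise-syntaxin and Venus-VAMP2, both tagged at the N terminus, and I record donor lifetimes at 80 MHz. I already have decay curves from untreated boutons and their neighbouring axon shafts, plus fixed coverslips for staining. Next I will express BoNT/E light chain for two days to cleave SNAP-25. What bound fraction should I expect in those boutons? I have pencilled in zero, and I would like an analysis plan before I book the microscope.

Your signal arises whenever the two tags are held close together, whether or not the complex can drive fusion. Cis complexes left by exocytosis spread about equally through boutons and shafts, while an extra pool, attributed to trans complexes, sits in boutons. Two days of SNAP-25 cleavage nearly clears the cis pool, but syntaxin and VAMP2 stay associated in boutons. Pencil in about 16% there, with shafts near background.

Refine that prediction as follows.

1. Fit two exponentials, with lifetimes near 0.5 and 3.5 ns. Unless your software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), using its own lifetime τ and your pulse interval, T = 12.5 ns. The bound fraction, A1, is the fast amplitude divided by the sum of both.
2. Calibrate Venus-VAMP2 expression by immunostaining and compare cells at near-endogenous levels, because A1 rises roughly linearly with acceptor.
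3. For each untreated bouton, calculate trans = A1(bouton) − A1(adjacent shaft). Expect about 10–14% over whole boutons, and more at active zones. This requires equilibrated cis complexes and a shaft region without docked vesicles.
4. Cross-check with C-terminally tagged syntaxin and VAMP2, which report only cis complexes. Their A1 should be similar in boutons and shafts, and total minus cis should match step 3.
5. Predict the silenced bouton value from your trans estimate, adding several points for this pair.
6. When hotspots remain, check SNAP-25 loss by immunostaining and loss of the shaft signal before suspecting incomplete cleavage. Test for crowding with a syntaxin/syntaxin pair, which should show negligible binding.

The remaining signal probably reflects binary complexes promoted by the active zone, although that is an inference and tethering could contribute. Remeasure the percentages in your cultures, and do not apply the prediction to acute block or cleavage of a labelled partner. Above all, treat silenced boutons as neither zero binding nor evidence of release readiness.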